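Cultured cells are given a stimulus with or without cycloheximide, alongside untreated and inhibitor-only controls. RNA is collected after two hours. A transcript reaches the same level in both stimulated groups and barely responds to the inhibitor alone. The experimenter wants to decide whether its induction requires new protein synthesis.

The only harvest came late. Abundance reflects accumulated synthesis minus decay, and cycloheximide can prolong synthesis, probably through stress signaling and lost feedback repression. An early deficit plus a later surplus can therefore sum to no difference, even with a flat inhibitor control.

It follows that you must also sample when the transcript first rises. Using linear values, compute inhibition as 1 − (combined − untreated)/(stimulated − untreated). By convention, staying below 20% indicates immediate early, while 20–80% early indicates probable second phase. Evidence for this masking is narrow, so check your own curves for recovery.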